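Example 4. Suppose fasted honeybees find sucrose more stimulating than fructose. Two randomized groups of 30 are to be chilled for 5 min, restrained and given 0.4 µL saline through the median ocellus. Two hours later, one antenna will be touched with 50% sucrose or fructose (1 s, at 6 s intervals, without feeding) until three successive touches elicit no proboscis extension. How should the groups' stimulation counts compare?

The obvious reading is that the sucrose group will need more touches. Repeated antennal stimulation without feeding habituates proboscis extension, and stronger stimuli generally take longer to habituate. If sucrose is the more stimulating sugar, its response starts further above threshold and takes more repetitions to fall below it.

Could the bees instead stop because their proboscis muscles tire? To erase or reverse the difference, exhaustion would have to set in before habituation, capping both groups at a similar count or stopping the more vigorous sucrose responders first. That is unlikely at this workload. One brief, unloaded extension every 6 s is light work for mouthparts that a forager uses at flower after flower throughout a trip. A bee that has stopped responding in this kind of assay can also usually extend again to a stronger stimulus or a touch on the other antenna, which calls on the same muscles. The decline therefore lies in the response to the stimulus, while the ability to move remains.

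Chilling, restraint and saline injection are shared by the randomized groups, with two hours for recovery, so they give neither sugar an advantage. Individual counts will vary and the groups will probably overlap, with the size of the gap depending on how much more stimulating sucrose is.

The straightforward expectation holds: bees touched with sucrose should need more stimulations, on average, to reach three successive failures than bees touched with fructose.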